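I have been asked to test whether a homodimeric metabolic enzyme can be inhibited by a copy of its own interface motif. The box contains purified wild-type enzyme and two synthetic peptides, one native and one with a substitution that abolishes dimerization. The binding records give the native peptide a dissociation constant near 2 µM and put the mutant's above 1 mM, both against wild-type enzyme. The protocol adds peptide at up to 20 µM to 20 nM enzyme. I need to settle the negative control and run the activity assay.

My first question is whether the substituted motif could still occupy the interface. That is a real danger when a motif is fused to the protein it blocks. A tether can hold it at millimolar effective concentration beside an intact site, so even a mutation that destroys the native dimer can leave the tail fully inhibitory. A more strongly self-associating form may grip such a tail harder still. For a fusion, I would choose a scramble.

These peptides are separate molecules, however. Their concentration at the enzyme is simply what I pipette. Using the simple binding expression, the unoccupied fraction is 1/(1 + C/K). With C at 20 µM and K above 1 mM, the mutant leaves at least 98% unoccupied. The native peptide could occupy about 90%, before allowing for competition from dimerization. Both constants refer to wild-type enzyme, so they already describe binding to an intact surface. The point mutant is a suitable control, and I will use it.

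1. I will confirm both stock concentrations and prepare matching dilutions up to 20 µM, with the same amount of solvent in every well.
2. I will mix 20 nM enzyme with vehicle, native peptide or mutant peptide in the usual assay buffer, and include enzyme-free blanks.
3. I will preincubate long enough for the dimers to exchange, checking that a longer wait gives the same answer.
4. I will add substrate, measure initial rates in independent replicates, subtract the blanks and normalize to vehicle.
5. I will call the inhibition sequence-specific if it rises with native peptide concentration while the mutant stays near vehicle. If both inhibit, I will look for aggregation, impurities or interference with the readout.

Nothing here calls for ordering another control. The two peptides in the box can answer the question, so I will set up the plate as planned.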